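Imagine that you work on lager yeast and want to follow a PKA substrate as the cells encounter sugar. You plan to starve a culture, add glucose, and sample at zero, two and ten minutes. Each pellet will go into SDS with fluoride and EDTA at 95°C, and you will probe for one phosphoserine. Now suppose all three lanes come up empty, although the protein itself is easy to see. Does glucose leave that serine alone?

You can't say yet, and Cdc34 shows us why. Heat baker's yeast in SDS, with those same inhibitors, and the antibody to Cdc34 phosphoserine 97 sees nothing. Break the cells with glass beads, and there is the band, with no enrichment needed. A site can be phosphorylated in the cell and blank on your blot.

Yours might be such a site, although plenty of phosphoserines come through a short boil perfectly well. So take one glucose-fed culture and halve it. Give one half your usual treatment. Spin the other down cold, snap-freeze it, and beat it with glass beads in Triton buffer containing fluoride, EDTA and protease inhibitors. Play safe and load that lysate without heating. Put about 50 micrograms of each on the gel, and probe for both the phosphoserine and the whole protein.

Still nothing? Check your antibody against a phosphorylated standard. But if the beads give you a band, and a mutant lacking the serine doesn't have it, repeat the whole glucose time course with beads.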